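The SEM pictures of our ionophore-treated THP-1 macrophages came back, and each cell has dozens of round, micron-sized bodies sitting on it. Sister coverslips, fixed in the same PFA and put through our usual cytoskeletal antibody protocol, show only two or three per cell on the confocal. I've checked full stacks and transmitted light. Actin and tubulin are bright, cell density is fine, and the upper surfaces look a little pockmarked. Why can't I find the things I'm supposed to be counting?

Your permeabilization is probably removing them. Ionophore-induced blebs and vesicles are mostly membrane with little cytoskeleton, and PFA barely fixes lipids, so Triton or methanol can destroy them while leaving actin and tubulin bright. Even 0.01% SDS plus 0.004% Triton can detach them. The pockmarks may be where they sat. SEM preparation skips detergent and often adds stabilizing glutaraldehyde and osmium.

To check, stain a fixed, unpermeabilized coverslip with fluorescent wheat germ agglutinin (WGA), about 5 µg/mL for 10 minutes, and image in PBS. Then add your usual detergent on the stage and watch the same cells. If the bodies vanish, you have your answer.

For counting, fix in warm 4% PFA for 15 to 20 minutes, use WGA without detergent, and take stacks at about 0.3 µm steps, including a vehicle control.

If you need antibodies inside, fix for 45 minutes at 37 °C, then use 0.0015% SDS plus 0.0006% Triton X-100 in PBS for 8 minutes at room temperature. Wash once, gently, and keep later solutions detergent-free. You may still lose roughly half, so treat counts as lower bounds. THP-1 cells may need adjustments, so check internal signal and count before and after staining. Alternatively, test 0.05% saponin throughout staining. Adding 0.1% glutaraldehyde to the fixative helps preservation, but quench its autofluorescence with fresh 1 mg/mL sodium borohydride.

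If they are missing before detergent, suspect washing or mounting. Use glass-bottom dishes, pipette gently against the wall, and never drain the cells completely.

Failing that, image live with a membrane dye during ionophore treatment. If few appear even then, compare untreated cells by SEM, since fixation and processing can themselves produce blebs.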